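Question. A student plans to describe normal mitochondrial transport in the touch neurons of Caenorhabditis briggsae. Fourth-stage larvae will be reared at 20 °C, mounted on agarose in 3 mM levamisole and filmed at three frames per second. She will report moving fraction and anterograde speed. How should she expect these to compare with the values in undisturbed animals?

Model answer. Every animal receives an active substance, yet the result will be called normal. Aids to measurement can alter living targets without visibly harming them, and uniform treatment hides the change. For example, antibody used to label a protein leaving endothelial cells also traps it at the exit, altering the secretion under study.

Here the aid is the paralytic, so she risks reporting a drug response as a species trait. Its direction cannot be deduced, but a close relative offers a guide.

In C. elegans touch neurons, 3 mM levamisole roughly doubles the moving fraction while cutting anterograde speed by about a quarter. She should therefore suspect a high fraction and a low speed in C. briggsae. To find out, she should compare a microfluidic membrane alone, drug alone and both, starting with about fifteen larvae each and keeping device pressure constant. If both drugged groups differ similarly from the membrane-only group, the drug is responsible. She should take her baseline from the drug-free animals and report each measure separately.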